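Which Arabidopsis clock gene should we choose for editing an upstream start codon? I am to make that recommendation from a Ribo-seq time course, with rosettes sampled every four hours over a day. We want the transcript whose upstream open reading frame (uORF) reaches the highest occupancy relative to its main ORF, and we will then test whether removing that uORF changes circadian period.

Months of editing will rest on this ranking, so I need to know whether it depends on library preparation. Cutting at 27–36 nt removes the 21–25 nt footprints that Arabidopsis ribosomes also make. These can be enriched around start codons, so a candidate with a very short uORF would probably score too low, if perhaps only marginally. Most often they are a minor population, but laboratories differ, and I need our own answer.

I'll collect about 20–38 nt, beginning with three replicates each at dawn and dusk. After defining the classes from read ends around stop codons, I'll count only in-frame reads within each ORF, including its first and last codons, using one filter throughout. Separately normalized profiles are for viewing only, so the ratios will use raw counts.

I'll rank the genes using all footprints, then rank them again using 27–36 nt reads. If the ratios hardly move, I'll simply record the window. If the favorite consistently changes, I'll keep the whole series wide, present short, long and combined values, and recommend editing both contenders.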